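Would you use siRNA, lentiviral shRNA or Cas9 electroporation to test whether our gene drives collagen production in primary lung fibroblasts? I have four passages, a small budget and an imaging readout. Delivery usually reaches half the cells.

I'd use siRNA. It is cheap, fits within one passage and usually enters fibroblasts much better than plasmids do, so you may well beat 50%.

Reverse-transfect two or three independent siRNAs separately at 10 to 20 nM with RNAiMAX, alongside non-targeting and COL1A1 controls. After 48 hours, switch to low serum with or without 2 to 5 ng/ml TGF-β1, and fix 48 to 72 hours later. Include 50 µg/ml ascorbate, refreshed daily, because collagen secretion depends on it.

Imaging makes partial delivery manageable. Co-stain your target and intracellular procollagen I, then score cell by cell, since deposited collagen can't be assigned to its maker. Use the non-targeting wells as the baseline for the whole population, the depleted cells and the cells that escaped knockdown. If your gene affects secreted signals or matrix, those neighbors could change too, making them a misleading control. Without a good target antibody, confirm knockdown by qPCR and compare whole wells. Normalize to cell number and repeat in three donors if possible.

The alternatives are better in particular cases:

- Choose lentiviral shRNA if the protein is long-lived or the assay runs beyond a week. A GFP marker identifies transduced cells without spending a passage on selection.
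- Choose Cas9 ribonucleoprotein electroporation if partial knockdown is inconclusive or you want independent confirmation. Use two or three guides and assay the bulk population after about a week, as you have no time for cloning.

Freeze some early-passage vials now so that a second approach stays possible.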